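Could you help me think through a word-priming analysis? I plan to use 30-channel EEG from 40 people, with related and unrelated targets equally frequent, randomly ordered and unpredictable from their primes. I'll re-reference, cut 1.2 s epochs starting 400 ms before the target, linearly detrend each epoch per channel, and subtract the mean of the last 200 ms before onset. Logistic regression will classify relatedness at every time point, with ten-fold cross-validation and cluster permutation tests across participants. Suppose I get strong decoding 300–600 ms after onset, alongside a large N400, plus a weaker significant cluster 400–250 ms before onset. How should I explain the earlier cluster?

The per-epoch linear detrend is the likely source. Its line is fitted to the whole epoch, including the N400, so subtracting it carries information about relatedness backwards in time.

Your N400 falls after the epoch's midpoint, giving unrelated trials a more negative fitted slope. Removing that slope adds a condition-dependent ramp. Baseline subtraction then pins the ramp to zero around −100 ms, leaving a difference that grows towards −400 ms, just where your cluster lies. As a rough estimate, a 5 µV N400 effect would create 0.5 µV there, enough for weak but consistent decoding across 40 people. Cross-validation and permutation tests won't protect you, because the processed data really do contain the label information.

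Since relatedness is unpredictable, you shouldn't interpret this as anticipation. Rerun without epoch detrending, using baseline subtraction alone or, if drift requires it, a gentle causal high-pass filter on the continuous recording. I expect the early cluster to disappear and the 300–600 ms decoding to remain.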